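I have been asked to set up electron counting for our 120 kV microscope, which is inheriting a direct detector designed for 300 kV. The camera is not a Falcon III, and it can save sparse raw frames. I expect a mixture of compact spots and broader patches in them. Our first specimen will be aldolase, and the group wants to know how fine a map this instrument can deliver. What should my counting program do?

A hasty resolution figure, obtained by putting every electron at its centroid, could undersell this instrument. On a Falcon III at 120 kV, centroids lose fine detail for events of five or more pixels, probably because weak backscattered charge drags them off the entry point. The brightest pixel does better there, and even spreading does better still. My sensor is different, so I need to find its own cutoff.

1. I will save one aldolase dataset as raw frames, since a position-only format would discard the footprints.

2. I will gain-correct and threshold the frames, group connected pixels into events, and record each event's pixel count, N.

3. I will count the data twice, once with sub-pixel centroids and once by adding 1/N to every pixel in each event. Either way, an electron contributes one count.

4. I will reconstruct half-maps for each event size, holding particles and alignments fixed. The event counts must be equal, or a common size will look better merely because it supplies more electrons.

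5. I will compare the Fourier shell correlation curves and put the cutoff at the size where the centroid curves drop sharply. This is the decision that the rest depends on.

6. I will spread events at or above that size, keep centroids below it, and confirm that the full map improves with the same alignments.

I should expect that improvement to be small, around 0.1 Å or less if this camera behaves like a Falcon III. Reprocessing may add more, but it also changes motion correction, alignment, particle selection and defocus fitting, so I could not say which was responsible.

I will make the cutoff adjustable, adopt it once the full map confirms it, and reprocess from motion correction before quoting the group a resolution.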